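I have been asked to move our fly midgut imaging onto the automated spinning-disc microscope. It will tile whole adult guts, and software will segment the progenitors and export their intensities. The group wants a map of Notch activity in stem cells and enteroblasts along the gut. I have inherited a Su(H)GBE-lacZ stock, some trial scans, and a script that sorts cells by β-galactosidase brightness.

My first question is whether the flies can report what we want mapped. Stem cells have low baseline Notch activity, and Su(H)GBE-lacZ leaves them at background. A sensitive camera and thousands of cells would just give me a detailed map of noise. I need E(spl)mβ-lacZ, which generally shows up faintly in stem cells and strongly in enteroblasts, so I will request it today.

Next I need grounds for believing a faint signal. Reporter-free guts will tell me the background. Reporter guts with Notch RNAi will tell me whether the excess depends on Notch. I will use esg-Gal4 with temperature-sensitive Gal80, switching adults from 18°C to 29°C for up to a week, with temperature and reporter dosage matched in controls.

The sorting rule has to go, because both populations express mβ. I will stain Delta and DNA along with β-galactosidase and find progenitors through esg-driven GFP. Small Delta-positive ones become stem cells, and their Delta-negative neighbours become enteroblasts.

Automatic exposure would favour the brightest cells. I will instead lock settings that distinguish stem cells from reporter-free tissue in pilot scans, adding a shorter, cross-calibrated pass if enteroblasts saturate.

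The script should erode each three-dimensional mask, calculate its mean, and subtract the median of reporter-free cells of that type and region. It must export continuous values for plotting beside the controls.

Before launching full runs, I want to see knockdown stem cells drop to about background. Those guts will also lose their bright enteroblasts, so I must check that normal stem cells without bright neighbours still have signal.

Finally, the reporter evidence is only qualitative, so I will repeat these checks in each region. My legend will describe accumulated reporter expression and claim no numerical activity ratio between cell types.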